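Tossing a dormant beetle into the air is meant to reveal whether it can still fly. I read that darkling beetles can fail this test and still fly off a wet tile standing in water. Wetness probably supplies the missing motivation. More generally, doing nothing unprovoked is weak evidence of being unable.

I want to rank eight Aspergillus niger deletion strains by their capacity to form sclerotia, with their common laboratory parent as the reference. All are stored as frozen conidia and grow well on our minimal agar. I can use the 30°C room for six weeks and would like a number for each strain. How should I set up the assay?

I too am after a capacity, which undemanding conditions may never bring into play. Ordinary agar would be my toss, and nine rows of zeros my motionless beetles. I would wrongly decide that these strains can't be ranked.

Beetle behaviour offers no recipe, and why the fungal one works is unknown. The parent forms plentiful sclerotia on malt extract agar containing 1% (v/v) Triton X-100. Minimal and complete media don't support this, so I must pour dedicated plates. I will spread 25–100 conidia each, favouring fewer for counting, and score sclerotia per colony after six days at 30°C. Because induction varies, I will do three runs and rank well-growing strains against the parent within each.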